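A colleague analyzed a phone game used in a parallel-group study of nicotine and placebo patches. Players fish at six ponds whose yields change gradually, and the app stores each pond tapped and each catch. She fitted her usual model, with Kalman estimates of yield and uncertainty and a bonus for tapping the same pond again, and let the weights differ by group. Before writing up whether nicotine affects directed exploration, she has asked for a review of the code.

A quick write-up could report unchanged exploration when it has actually fallen, or credit exploration with a change in habit. Players tend to revisit ponds from several turns ago irrespective of catch, while this code allows only for immediate repeats. The remaining repetition favors familiar ponds and drags down the uncertainty weight. If nicotine lessens that drag, the group comparison is biased upward.

I recommend refitting with a fading record of all choices. Each pond's H starts the session at zero and, after every turn, moves a fraction α toward 1 if tapped and toward 0 otherwise. The next choice has probability proportional to exp[β(μ + φU + ρH)], where μ is expected yield and U is the exploration bonus. Estimate hierarchical group differences in both ρ and logit α, as well as in β and the target, φ. Her present model is the special case α = 1.

She should also try defining U as how many different ponds have been fished since this one, from 0 to 5. That count can rival Kalman uncertainty, although its superiority is unsettled.

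Whether her conclusion will move is unknown. She should cross-validate the four resulting models within each group, and verify that simulated groups differing only in ρ or α show no φ difference.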